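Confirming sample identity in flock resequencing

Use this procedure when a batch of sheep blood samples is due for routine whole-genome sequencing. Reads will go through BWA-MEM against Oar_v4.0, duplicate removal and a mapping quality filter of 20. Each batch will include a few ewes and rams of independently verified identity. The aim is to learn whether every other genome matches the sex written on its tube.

A quick report using human thresholds could list correctly labelled ewes as unconfirmed. Their X-to-autosome coverage ratio (Rx) centres near 0.75 here, short of the 0.80 required for XX, while rams sit just over 0.4. Gaps in the assembly or heavier filtering of X reads may underlie the shortfall.

1. Compute reads per base for every chromosome, so that length does not distort the comparison. Divide X by the autosomal mean to obtain Rx.
2. Form the 26 ratios of X to individual autosomes. Their standard deviation, divided by √26 and multiplied by 1.96, gives the 95% margin around Rx, which guards against noisy calls.
3. Plot the verified animals with the batch. This step matters most, because it shows where each sex really falls. Require two distinct clusters, about twofold apart, with controls correctly placed.
4. If the clusters are lowered, begin with XX for a lower bound above 0.65 and XY for an upper bound below 0.50, since both cutoffs lie in the gap. Leave other samples undetermined.
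5. Once the controls pass, investigate as possible swaps the samples whose calls contradict their tubes.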